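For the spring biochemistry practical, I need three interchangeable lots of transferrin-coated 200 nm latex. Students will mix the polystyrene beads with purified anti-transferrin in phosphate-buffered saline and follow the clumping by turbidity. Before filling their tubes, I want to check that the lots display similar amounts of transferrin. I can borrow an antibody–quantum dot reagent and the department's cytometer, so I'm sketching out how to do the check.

Above all, I must bring the three lots to the same bead concentration after washing. With beads this small, I'll be reading many of them in each cytometer event. A lot that loses more material in the centrifuge would look poorly coated even if its surface were identical to the others.

Does the staining medium need more thought? It would if these beads were meant to work in blood. Transferrin adsorbed on polystyrene gives only around 5–20% of its buffer signal with quantum dot antibodies in half-strength human plasma, even when the free transferrin has been taken out. But the students' tubes will hold just beads, purified antibody and PBS. Plasma enters at no stage, so a PBS stain is the appropriate test.

First I'll wash off the unadsorbed transferrin and resuspend each lot in PBS. Using a tube of reagent alone, I'll set scatter thresholds that leave out the free dots. Next I'll run one lot at 0.5 mg/mL and concentrate it if necessary, until its side scatter rises clear of the noise. All three lots will then be adjusted to that value.

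For each lot, I'll set up duplicate series of increasing reagent concentration, plus a series without beads. After an hour of agitation at 37 °C, the tubes will go straight onto the instrument unwashed, all at the same settings. I'll subtract the bead-free values, plot fluorescence against reagent concentration and compare the levels at which the curves flatten. A single low dose could hide differences by running out of probe, so the full curves are worth doing.

If one lot falls clearly outside the spread of the duplicates, I'll coat it again. Lots with matching plateaus will get a quick run through the students' turbidity protocol and then be aliquoted for class, with all the checks done in PBS.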